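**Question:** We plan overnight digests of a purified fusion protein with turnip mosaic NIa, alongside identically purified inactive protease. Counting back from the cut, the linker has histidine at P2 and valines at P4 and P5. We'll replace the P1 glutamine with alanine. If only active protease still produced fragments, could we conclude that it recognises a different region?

**Best answer:** Contaminating proteases are the usual worry, but your inactive preparation covers that. The weaker assumption is that one substitution removes all activity, since a slow remainder can build up plenty of product. In plant cells, a hormone reporter left overnight without hormone glows enough to obscure induction, probably through accumulated enzyme.

Your mutant is that nominally silent reporter, and its fragments could send you searching the wrong region. In leaves, such a mutant can still be cut, probably one residue upstream, where the second valine becomes P4 and alanine follows the cut. I'd suspect this in a tube too.

Make P2 and P1 both alanine, rescan the neighbouring registers, and digest again. Fragments should disappear if this explanation holds. Map the single mutant's cut by mass spectrometry, because gels can't resolve one residue.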